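An electrophysiologist would naturally take the calcium signal lost under a channel blocker as that channel's share. I read, though, that T-type blockers also flatten the dendritic voltage spike, so other channels probably open less and the share comes out too large.

My other reading concerns aminooxyacetate, meant to stop bacteria making hydrogen sulfide. It can raise their output, probably by disabling sulfide-consuming enzymes with the same cofactor. Either way, an unintended action gets booked to the intended target.

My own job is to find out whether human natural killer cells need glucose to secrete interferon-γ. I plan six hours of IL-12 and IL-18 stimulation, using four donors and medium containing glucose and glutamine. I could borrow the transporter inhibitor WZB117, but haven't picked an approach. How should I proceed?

Secretion would be my calcium or sulfide, and respiration the possible bystander. If it supports secretion, I'd overestimate, as in the dendrite.

In activated human CD4+ T cells, WZB117 can slow respiration at 1 µM, probably off-target, while glycolysis persists until nearly 100 µM. Labs differ on this, and my cells may too, so I need to check.

I'll span those doses, with vehicle controls, recording oxygen use for 25 minutes in glucose-free medium with glutamine before adding 1 g/L glucose to measure acidification. Any dose that strongly inhibits glycolysis must also spare respiration and viability over my six hours. There may be none, so I'll have galactose-substituted medium ready.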